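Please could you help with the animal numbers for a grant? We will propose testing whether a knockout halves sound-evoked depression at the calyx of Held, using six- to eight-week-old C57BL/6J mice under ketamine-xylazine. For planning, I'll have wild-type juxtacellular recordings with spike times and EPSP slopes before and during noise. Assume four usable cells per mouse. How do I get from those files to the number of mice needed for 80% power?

The usual first move is to put the mean and spread of all cells into a power calculator. That would plan for a diluted effect. Wild-type cells firing spontaneously below 20 Hz lose about 40% of their strength, against about 30% overall. If knockout cells lost 20% at every rate, pooling would turn a 20-point difference into a 10-point one, which takes about four times as many cells to detect at the same variance.

Instead, sort your files by pre-sound firing rate. For cells under 20 Hz, calculate depression as 100 × (1 − late slope/baseline slope), taking the late slope from the first burst's final 50 ms. Call its standard deviation s, and half its mean d.

For 80% power at a two-sided 5% level, you need approximately n = 16s²/d² quiet cells per genotype. Expect about two of your four cells per mouse to qualify, giving n/2 mice. Multiply that by 1 + r, where r is the correlation between cells within a mouse. Round up, and state in the grant that slow and fast cells will be compared separately.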